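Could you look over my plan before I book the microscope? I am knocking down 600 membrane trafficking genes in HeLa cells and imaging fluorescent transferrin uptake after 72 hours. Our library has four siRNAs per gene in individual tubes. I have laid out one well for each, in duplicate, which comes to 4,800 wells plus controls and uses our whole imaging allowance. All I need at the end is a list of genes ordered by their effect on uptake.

Combine each gene's four siRNAs equally in one well, at 20 nM total, and run two independent replicates. Those 1,200 wells can rank genes at least as reproducibly as averaging your 4,800, probably because mixing dilutes each sequence's off-target effects. Spend the savings on new sequences against your leading genes, since repeats preserve sequence bias.

Results differ between labs, so try a subset both ways with equal replication. Correlate each format's scores with averaged siRNAs from another vendor, and keep the pools unless singles clearly agree better.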